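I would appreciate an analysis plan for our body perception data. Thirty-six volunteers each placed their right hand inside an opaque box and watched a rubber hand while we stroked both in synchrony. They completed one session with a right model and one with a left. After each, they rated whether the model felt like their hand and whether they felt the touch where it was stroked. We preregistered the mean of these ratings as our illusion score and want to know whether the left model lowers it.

The usual approach is to average ownership and touch ratings, and its weakness is that it can conceal an effect when only one of them changes. That is a concern when the real hand lies visible beside the rubber one. People may then go on feeling touch on both hands with a wrong-sided model, although they own it less.

Your volunteers had their hand inside an opaque box. This is the classic illusion, in which touch is felt mainly on the rubber hand, and your touch item measures that relocation. The concern about duplicated touch does not carry over, so proceed as registered.

1. Average the two ratings for each volunteer in each session.
2. Subtract the left-model score from the right-model score, and plot the differences to check for outliers or severe skew.
3. Run a paired t-test with 35 degrees of freedom.
4. Report the mean difference, its 95% confidence interval and dz = t/√36.

A reliably positive difference supports the ordinary conclusion that the left model weakens the illusion.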